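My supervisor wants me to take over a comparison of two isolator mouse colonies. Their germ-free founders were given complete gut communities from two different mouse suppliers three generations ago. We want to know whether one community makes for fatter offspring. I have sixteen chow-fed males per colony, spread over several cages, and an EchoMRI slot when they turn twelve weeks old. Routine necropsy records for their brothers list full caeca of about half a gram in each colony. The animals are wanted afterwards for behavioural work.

Can a live scan answer this, or do I need tissue? I would need tissue if one group were still germ-free. The caecum then reaches about 3 g, comparable to all the fat in the animal, and EchoMRI can assign an inconsistent amount of its contents to fat. Blindly dissected depots would have to carry that comparison.

But only the founders were germ-free. My mice have had a full microbiota from birth, and the necropsy records show normal caeca of the same size on both sides. There is no excess of gut contents to distort either group's readings. I can scan as usual and keep the animals for the behavioural work.

1. I'll specify scanned fat mass in grams as the primary outcome before seeing any values.
2. On the day, I'll run the standard system check with the manufacturer's reference sample.
3. I'll weigh and scan the coded mice within one time window, using identical settings and feeding conditions. I'll mix the order of the colonies and use separate clean holders to avoid swapping microbes.
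4. I'll record fat and lean mass, repeating a scan only for a technical fault, under the same rule for every mouse.
5. After plotting the raw values, I'll fit fat mass = intercept + colony effect + slope × lean mass, with a random effect for cage, since cage mates share microbes and surroundings.
6. I'll give the unadjusted and adjusted differences with confidence intervals, along with the numbers of mice and cages.

In the write-up I should mention that each community is represented by a single colony, so other differences between the colonies could contribute. The fat readings themselves can be taken at face value. If they are close and the interval is narrow, I can say that the two colonies have similar fat mass.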